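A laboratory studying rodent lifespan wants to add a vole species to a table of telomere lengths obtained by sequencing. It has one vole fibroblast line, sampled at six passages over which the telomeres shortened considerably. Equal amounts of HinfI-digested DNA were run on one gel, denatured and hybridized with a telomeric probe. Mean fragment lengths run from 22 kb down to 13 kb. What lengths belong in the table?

Every terminal fragment consists of a repeat tract plus the subtelomeric DNA extending to the nearest restriction site. Mean fragment length is therefore M = T + S, whereas the table requires only the tract, T. In C57BL/6 mice cut with HinfI, S is roughly 10 kb, enough to inflate short telomeres two- to threefold. The vole needs its own estimate.

The probe supplies a second equation because it binds only repeats. Equal DNA masses with the same karyotype contain equal numbers of ends, so total lane signal is I = cT for some constant c. Substitution gives

M = S + I/c.

Thus M plotted against I is a line whose intercept is S.

From background-subtracted intensities ODᵢ at lengths Lᵢ, compute I = ΣODᵢ and estimate M as I/Σ(ODᵢ/Lᵢ). Fit the six lanes and tabulate M − S with its uncertainty, retaining the raw means.

The assumptions set the limits. Loading must be verified fluorometrically, and interstitial repeats add signal that shifts the intercept. Support for this approach comes from mice, so check linearity and confirm one vole passage by sequencing.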